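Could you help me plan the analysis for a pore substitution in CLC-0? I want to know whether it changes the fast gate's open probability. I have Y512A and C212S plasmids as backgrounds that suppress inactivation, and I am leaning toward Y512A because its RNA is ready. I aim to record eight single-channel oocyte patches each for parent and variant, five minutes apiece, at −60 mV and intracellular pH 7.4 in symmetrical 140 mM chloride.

Build on C212S, and exclude all zero-current events longer than 50 ms from both parent and variant. In your conditions Y512A still shuts both pores frequently, sometimes so briefly that the closures look like fast gating. Removing only the visible gaps can therefore understate the open probability. C212S itself shows essentially nothing beyond 100 ms, although briefer slow closures may remain hidden.

1. View each trace filtered at 5 Hz to locate long closures.
2. Idealize another copy, filtered at 100 Hz, into zero, one and two open pores.
3. Apply the exclusion, subtracting those events from total time as well.
4. Use the retained times at each level to compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. Verify that fast closures average near 10 ms, especially in the variant. At that duration you sacrifice fewer than 1%.

The 50 ms value is serviceable without being a proven optimum, so report the share of time removed and Po across cutoffs of 40 to 100 ms. If you must keep Y512A, follow the same steps, but I would make the C212S RNA.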